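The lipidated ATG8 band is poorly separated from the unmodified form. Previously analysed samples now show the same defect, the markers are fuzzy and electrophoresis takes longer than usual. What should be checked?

Check the running buffer first. Fuzzy markers, a slower run and the same defect in previously good samples place the problem in the electrophoresis, and wrongly diluted, reused or mismatched buffer is the likeliest cause. Make a fresh batch for both chambers, from powder or a different stock. For Tris-glycine gels, use 25 mM Tris, 192 mM glycine and 0.1% SDS, which should be about pH 8.3 without adjustment. Titrating it adds salt, which slows and blurs the run. Bis-Tris gels need MES or MOPS buffer instead.

The gels are the next suspect. Check precasts for expiry, accidental freezing or a new lot. For hand-cast gels, remake the Tris buffers (pH 8.8 for resolving and 6.8 for stacking), use fresh APS and let polymerisation finish. If they contain urea, use a fresh solution and run them the same day.

Then inspect the apparatus. A leaking inner chamber slows the run as its level falls, so fill it first and watch for a few minutes before filling the tank. Confirm that the bottom tape is off, the electrodes are intact and the power supply isn't hitting a current limit.

The starting current is a useful clue. At your usual voltage, a higher current than normal suggests concentrated or salty buffer, while a lower one suggests dilute buffer, a leak or poor contact. The quickest test is to run markers and a previously good sample on your current gel batch in fresh buffer. If that fails, try another gel batch, then another tank and power supply. Hold back valuable samples until the markers are sharp.

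If the markers recover but the two ATG8 forms remain close, use a 15% Tris-glycine gel with 6 M urea or a 16% Tricine gel, and load less protein. Run until the 10 kDa marker nears the bottom, and dilute lipid-rich samples, since excess lipid distorts this part of the gel.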